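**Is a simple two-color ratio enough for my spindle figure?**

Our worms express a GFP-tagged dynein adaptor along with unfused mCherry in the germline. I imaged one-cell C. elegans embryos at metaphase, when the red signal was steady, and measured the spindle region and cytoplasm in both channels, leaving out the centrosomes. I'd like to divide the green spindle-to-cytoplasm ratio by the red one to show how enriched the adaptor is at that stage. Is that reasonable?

**Best answer:** Images like these arise as soluble proteins spread through the spindle region after the envelope opens, with any retained protein adding signal on top. Division underestimates that addition when the reference also accumulates, as injected dextran does in worm embryos. Your reference is unfused mCherry, and free fluorescent proteins do not build up that way.

Go ahead with your calculation on background-subtracted intensities, one value per embryo. Results reliably above one mean that the adaptor is enriched over a freely diffusing protein at metaphase, though they do not identify what holds it there.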